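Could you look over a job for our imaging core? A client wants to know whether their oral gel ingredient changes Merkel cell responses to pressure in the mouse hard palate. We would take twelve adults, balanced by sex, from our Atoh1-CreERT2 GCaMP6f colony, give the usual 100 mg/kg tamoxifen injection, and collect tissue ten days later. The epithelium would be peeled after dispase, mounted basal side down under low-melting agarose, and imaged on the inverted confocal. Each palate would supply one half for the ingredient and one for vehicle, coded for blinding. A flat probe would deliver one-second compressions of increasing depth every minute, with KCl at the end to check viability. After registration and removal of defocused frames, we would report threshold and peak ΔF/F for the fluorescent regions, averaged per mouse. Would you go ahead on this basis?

Pairing the halves and averaging per mouse are sound, but nothing in the plan identifies the cells being measured. Could something other than a Merkel cell be green and respond to a press? A driver's reputation in skin does not guarantee its behaviour in the mouth. Logic only raises that doubt, and it took actual staining and imaging to learn what happens. Atoh1-CreERT2 can label mainly other epithelial cells in the palate, possibly keratinocytes, and compression evokes calcium signals in non-Merkel cells too. An ingredient acting on them could be wrongly reported as acting on Merkel cells.

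This rests on limited evidence, so I would test your colony before accepting the job. Induce a couple of spare mice, collect at ten days, and co-stain their palates for GFP and the Merkel marker keratin 8. Proceed with this line only if almost all the green cells are keratin 8-positive. If they are not, use VGLUT3-Cre with GCaMP6f, validated in the same way.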